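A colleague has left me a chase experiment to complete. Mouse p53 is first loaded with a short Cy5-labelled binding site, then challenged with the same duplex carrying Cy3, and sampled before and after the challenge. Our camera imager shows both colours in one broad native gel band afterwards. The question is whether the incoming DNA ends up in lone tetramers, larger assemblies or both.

My first instinct is a longer native run, but that still wouldn't supply masses. SDS-PAGE can, and mildly fixed p53 keeps short duplexes through it, however poorly glutaraldehyde reacts with DNA of this kind. I'll treat each aliquot with 0.025% glutaraldehyde for 20 minutes, run it unheated at 4°C, photograph both colours and then stain. Cy3 near 260 kDa means incoming DNA on single tetramers, while Cy3 on higher rungs means larger carriers. Unfixed and probe-only lanes will check retention with these dyes. Fixation is slow and recovery unknown, so I won't calculate rates.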